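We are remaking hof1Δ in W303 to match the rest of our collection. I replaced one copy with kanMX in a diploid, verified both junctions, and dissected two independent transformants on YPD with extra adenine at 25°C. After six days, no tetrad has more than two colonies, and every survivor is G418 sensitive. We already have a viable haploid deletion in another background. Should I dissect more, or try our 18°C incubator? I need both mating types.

Stay at 25°C and switch to synthetic complete plates. In W303, hof1Δ spores are inviable on YPD at this temperature, with or without extra adenine, but the majority grow on synthetic glucose medium. Cooling YPD rescues only some. Your other strain is no contradiction, as some backgrounds tolerate the deletion better.

1. **Pour the plates.** Each litre needs 20 g glucose, 20 g agar, 6.7 g yeast nitrogen base with ammonium sulfate, and complete supplements, including adenine, histidine, leucine, tryptophan and uracil. Omit G418 so that wild-type sisters grow.
2. **Dissect straight onto them.** Your usual digestion is fine.
3. **Incubate at 25°C or slightly lower.** Start with four to seven days and go by colony growth. Expect the mutants to lag behind their sisters. Do not hurry them at 30°C, where they fail.
4. **Genotype without YPD.** Standard G418 plates would put the cells back on rich medium, and ammonium sulfate weakens G418 selection in synthetic plates. The simplest route is to patch on synthetic complete and use your junction PCR. You can determine mating type by PCR too.
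5. **Check the yield.** The number of mutants divided by the number of wild types should be close to one. If it falls well short, share one sporulation between rich and synthetic plates at 25°C and 18°C, and continue with whichever gives the best ratio.
6. **Freeze early.** Save several independent, typically small segregants of each mating type, grown in synthetic medium at 25°C. An unusually large mutant colony may have adapted or picked up a suppressor.
7. **Keep them on synthetic medium.** Put this in the strain record, because a routine YPD streak or mating plate will stall them.

The reason for this medium effect is unknown, and it may not extend to your other mutants. Those that already recover well on YPD can stay there.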